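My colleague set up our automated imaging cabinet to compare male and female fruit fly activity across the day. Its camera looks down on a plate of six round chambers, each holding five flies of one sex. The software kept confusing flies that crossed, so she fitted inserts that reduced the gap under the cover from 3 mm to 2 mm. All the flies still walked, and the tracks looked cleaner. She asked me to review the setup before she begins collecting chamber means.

I advised removing the inserts. Flies can walk under a cover that still alters their paths, and female locomotion changes more, probably because females are larger. Matching chambers could therefore manufacture a sex difference. The cleaner tracks gain her little, because exchanging labels among same-sex flies barely moves most chamber means. She should record at 3 mm, count each chamber recording as one observation, and hand-correct a few to check that her means hold. She should also report wall and central zones separately, since pooling can conceal changes in the middle.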